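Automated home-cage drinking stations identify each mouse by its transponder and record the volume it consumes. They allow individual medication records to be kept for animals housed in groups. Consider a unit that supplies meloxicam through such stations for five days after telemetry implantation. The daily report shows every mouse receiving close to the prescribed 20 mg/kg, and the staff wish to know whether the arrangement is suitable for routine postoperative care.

Compare the longest pause in substantial drinking with the drug's half-life. To do so, export intake by the hour and calculate the fraction remaining across that pause as 0.5^(hours ÷ half-life). Mice take most of their water at night, and their plasma meloxicam halves about every 2.3 hours. An eight-hour lull therefore leaves roughly 9%. However precisely the station measures daily intake, afternoon concentrations can lie below the estimated therapeutic range.

The prescribed amount is also hazardous. Over five days it can damage the gut and cause serious illness, especially in females, so a stronger solution is no remedy.

The unit should agree on a different drug or route with its veterinarian. Carprofen is a better-supported choice for water delivery, with surgery and early recovery covered separately. Validation requires plasma from both sexes at lights-on and lights-off, early and late in the course, together with gut histology and pain assessment. Direct assessment matters because meloxicam's target range is borrowed from dogs and cats, and low plasma levels alone do not prove pain.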